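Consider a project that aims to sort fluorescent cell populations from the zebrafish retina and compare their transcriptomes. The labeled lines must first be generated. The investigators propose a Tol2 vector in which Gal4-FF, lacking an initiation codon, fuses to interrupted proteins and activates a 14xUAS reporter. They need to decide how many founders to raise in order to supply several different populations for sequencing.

The supply of lines depends heavily on the activator. Gal4-VP16 provides roughly one per seven preselected founders, only some of them retinal. Gal4-FF provides a third of that or less, so small screens can leave nothing to sort. Insufficient reporter activation is the leading explanation, whether from low potency at endogenous fusion levels or from too little working protein owing to unstable fusions or a faulty construct. Bright Gal4-VP16 larvae can appear normal, although comparison with noncarrier siblings is needed for subtle expression changes. Build with Gal4-VP16 and budget founders at its rate.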